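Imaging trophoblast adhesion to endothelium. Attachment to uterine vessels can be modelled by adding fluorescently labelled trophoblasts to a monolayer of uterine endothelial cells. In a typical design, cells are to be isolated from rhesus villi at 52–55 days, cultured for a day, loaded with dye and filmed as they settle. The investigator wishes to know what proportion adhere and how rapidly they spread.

A tracking dye labels every cell in the preparation, so uniformity must be secured during isolation. The key choice is which digests to retain.

Minced, washed villi are exposed to trypsin eight times at 37 °C, and the supernatant is removed after each exposure. Two static 10-minute rounds, at 0.1% and then 0.2%, precede six agitated 30-minute rounds at 0.2%. The final five supernatants are combined, brought to 10% serum, filtered and separated on a 30%/65% Percoll step gradient. Washed interface cells are plated on collagen.

More than 90% of the resulting culture is positive for cytokeratin 7 and negative for vimentin. The corresponding figure for the first three rounds is near 40%, largely because about half of those cells express both markers and are of undetermined identity. Cytokeratin staining alone cannot reveal the difference. Curtailing digestion to exclude connective tissue brings no benefit, as vimentin-only cells constitute approximately 1% of either culture.

For the adhesion films, therefore, confirm both markers in a companion well and label the cells from rounds 4–8.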